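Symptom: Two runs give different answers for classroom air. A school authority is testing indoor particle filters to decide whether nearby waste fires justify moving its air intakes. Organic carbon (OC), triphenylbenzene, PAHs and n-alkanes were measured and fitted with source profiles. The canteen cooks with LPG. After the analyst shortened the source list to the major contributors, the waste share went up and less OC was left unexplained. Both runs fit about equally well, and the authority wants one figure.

Likely cause: Check whether LPG was among the sources cut. It may supply only a percent or two of OC but a large part of the fitted PAHs. A source with less PAH per unit OC needs much more carbon to replace it. Triphenylbenzene, as one weighted observation, cannot hold the waste term still, so that term may grow by around half with almost no change in R² or χ².

Remedy: Restore LPG to the base run, using a natural gas profile if necessary. For every other deleted source, calculate its share of each marker as source OC × marker-to-OC ratio ÷ measured marker concentration. Leave it out only if all those shares are small.

Confirmation: Remove gas alone and compare every source. Overpredicted triphenylbenzene suggests that waste is absorbing other emissions. A smaller unexplained remainder does not show improvement.

Evidence for the size of this shift is limited and comes from outdoor air. Report the gas-inclusive figure with your own sensitivity range, and apply no fixed correction.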